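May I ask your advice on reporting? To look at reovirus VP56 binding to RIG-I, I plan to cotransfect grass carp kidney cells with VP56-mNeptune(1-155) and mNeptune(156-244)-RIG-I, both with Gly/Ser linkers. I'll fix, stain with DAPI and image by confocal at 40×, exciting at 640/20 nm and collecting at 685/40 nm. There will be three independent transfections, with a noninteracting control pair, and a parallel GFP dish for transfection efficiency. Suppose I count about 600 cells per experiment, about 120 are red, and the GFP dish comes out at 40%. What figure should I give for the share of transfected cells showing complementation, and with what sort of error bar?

The calculation depends on red cells representing reassembled mNeptune. The N-terminal fragment carries the chromophore-forming residues but lacks the complete barrel needed for fluorescence, and the C-terminal fragment has no chromophore. Cellular autofluorescence is weak at 640 nm excitation, DAPI contributes essentially nothing there, and ordinary formaldehyde fixation and transfection reagents are unlikely to turn a fifth of the cells red. Chance assembly of overexpressed halves is more plausible, but the noninteracting pair measures that along with the other backgrounds.

The denominator comes from a separate dish and assumes similar uptake. Plasmids mixed in the same complexes usually enter together, so GFP is a reasonable proxy with matched DNA amounts and handling, although it makes the result an estimate.

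The red share is 120/600, or 20% of all cells, and dividing by 0.40 gives about 50% of transfected cells. This ratio should be calculated for each transfection using its own GFP value, then reported as the mean ± standard deviation, with n = 3 and all three points shown. The bar's size must come from those three values, rather than from pooled cell counts. The legend should state the GFP normalisation, with the raw 20% and the identically scored control alongside.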